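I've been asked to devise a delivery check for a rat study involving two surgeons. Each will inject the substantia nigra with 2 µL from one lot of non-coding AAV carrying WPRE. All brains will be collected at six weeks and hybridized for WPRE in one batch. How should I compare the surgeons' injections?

I would be inferring delivery from something cells produce, which misleads when groups differ in how they produce it. A calcium chelator, for instance, can hide membrane damage by preventing the marker galectin-8 from reaching it. With AAV, a null transcript gives weaker, more punctate labeling than a coding one, probably through nuclear retention or decay, and so looks underdosed beside it.

But that takes two constructs, and these rats all get the same one. Its RNA will be handled alike whoever holds the syringe, so ordinary densitometry is a fair check. I'll image matched nigral levels at fixed settings, subtract background, average within each rat, and compare signal density between surgeons.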